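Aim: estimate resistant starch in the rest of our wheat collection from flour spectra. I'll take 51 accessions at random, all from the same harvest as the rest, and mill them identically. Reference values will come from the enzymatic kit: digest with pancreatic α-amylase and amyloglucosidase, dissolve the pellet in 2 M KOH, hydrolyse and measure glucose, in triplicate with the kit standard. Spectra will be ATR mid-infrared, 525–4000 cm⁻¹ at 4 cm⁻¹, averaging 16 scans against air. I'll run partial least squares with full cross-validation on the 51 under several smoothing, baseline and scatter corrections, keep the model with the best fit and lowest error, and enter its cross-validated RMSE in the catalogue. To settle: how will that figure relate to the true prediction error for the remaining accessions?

Let's follow the flour and see whether anything makes our 51 unlike the rest. Milling damages granules and makes them more digestible, but we mill everything alike. The enzymes slowly attack resistant starch too, so digestion time helps define the reference value. Decanting can lose pellet, while KOH dissolves the remaining starch and is buffered before hydrolysis. None of these reagents touches the scanned flour. The ATR crystal samples only a few micrometres, so pressure and particle contact matter, and room air alters moisture and adds vapour bands. With consistent handling, the resulting scatter is already included in cross-validation, although any shared kit bias stays invisible.

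Could we be fitting chance correlations among hundreds of variables? That can greatly flatter the calibration fit, but our figure comes from accessions left out of each fit, provided their replicates leave together. Some optimism returns when we use those same errors to choose preprocessing and component number. However, these candidates are closely related models, so picking among several usually gains little.

We should therefore expect the cross-validated RMSE to be a reasonable, somewhat optimistic estimate for the remaining accessions. As a rough guide, true error might be 5–20% higher, with sampling uncertainty of similar size in either direction. We can catalogue it as cross-validated error against the kit, or nest the model selection to remove that optimism. Let's put the standard deviation of the reference values beside it, because ordinary wheat flour has little resistant starch, and even an honest, small RMSE may barely beat guessing the mean.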